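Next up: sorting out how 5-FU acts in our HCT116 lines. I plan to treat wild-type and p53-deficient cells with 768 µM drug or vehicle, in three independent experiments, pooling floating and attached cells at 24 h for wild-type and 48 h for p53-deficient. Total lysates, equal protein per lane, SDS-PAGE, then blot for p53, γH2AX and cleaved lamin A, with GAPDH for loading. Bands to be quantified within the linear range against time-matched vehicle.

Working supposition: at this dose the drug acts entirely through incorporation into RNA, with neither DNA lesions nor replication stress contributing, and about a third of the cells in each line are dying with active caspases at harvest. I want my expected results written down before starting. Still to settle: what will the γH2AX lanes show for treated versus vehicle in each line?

Expected result: γH2AX will be clearly higher than vehicle in both lines, at 24 h in wild-type and 48 h in p53-deficient cells, even if the drug acts purely through RNA.

Could apoptosis alone supply that much signal? Caspases release the nuclease CAD, which cuts chromatin extensively, and DNA-PK and ATM then phosphorylate H2AX throughout the nucleus. A dying cell can carry far more γH2AX than an untreated one. With a third of the cells dying and the floaters included, they should dominate the band. None of this requires p53.

Cleaved lamin A should rise alongside it in both lines, with p53 accumulating only in wild-type. A strong γH2AX band at these harvests therefore would neither refute the RNA mechanism nor show that 5-FU damages DNA directly.

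To separate the two, I will add a pan-caspase inhibitor arm using Q-VD-OPh, plus earlier harvests before lamin cleavage. Under my supposition, γH2AX should stay near vehicle in both. Signal persisting with caspases blocked would point to DNA lesions or replication stress.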